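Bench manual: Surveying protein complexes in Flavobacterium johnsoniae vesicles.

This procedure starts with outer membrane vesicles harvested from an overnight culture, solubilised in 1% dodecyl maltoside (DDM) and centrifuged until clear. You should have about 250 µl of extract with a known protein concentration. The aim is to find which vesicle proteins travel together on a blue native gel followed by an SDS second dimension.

1. Reserve some extract, because evidence for the following wash is limited and you need a comparison.
2. Dilute 200 µl with 1.8 ml of cold native sample buffer containing 0.5% DDM. Even clear extracts can smear and hide complexes, possibly because spinning leaves dissolved lipid behind.
3. Reconcentrate to 200 µl on a 100 kDa regenerated cellulose ultrafilter, keeping it cold. This cutoff holds complexes while letting DDM micelles through.
4. Remeasure the protein, add Coomassie, and load equal amounts of washed and reserved extract to check whether the spots sharpen.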